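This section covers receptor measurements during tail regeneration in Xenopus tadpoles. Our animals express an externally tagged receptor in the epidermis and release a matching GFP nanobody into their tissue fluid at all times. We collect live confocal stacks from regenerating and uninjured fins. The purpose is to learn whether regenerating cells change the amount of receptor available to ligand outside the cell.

1. Locate the signal before comparing brightness. In uninjured fins, total the green in puncta and along cell outlines separately. This matters most, because constantly supplied nanobody rides inward with receptor and can remain visible despite acid and proteases.
2. Test puncta for overlap with Rab7 and AP-2, since a spot may be an endosome or a membrane cluster.
3. Estimate R, the ratio of internal to surface fluorescence. At steady state, completely stopping uptake dims the cell unless surface signal rises at least (1 + R)-fold. Evidence from other systems is sparse, so measure R here.
4. Track brightness and puncta counts in both conditions. When R is large and both decline, consider slower uptake first, because available receptor may be unchanged or higher.
5. Try an acute dynamin block with matched controls. Disappearing puncta support an endocytic origin. Persistence does not exclude one, so verify the block and try AP-2 depletion.
6. Check expression with a cytoplasmic red tag and confirm nanobody supply, as either could change after injury.
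7. Confirm claims about availability by cold surface labeling, which excludes previously internalized receptor.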